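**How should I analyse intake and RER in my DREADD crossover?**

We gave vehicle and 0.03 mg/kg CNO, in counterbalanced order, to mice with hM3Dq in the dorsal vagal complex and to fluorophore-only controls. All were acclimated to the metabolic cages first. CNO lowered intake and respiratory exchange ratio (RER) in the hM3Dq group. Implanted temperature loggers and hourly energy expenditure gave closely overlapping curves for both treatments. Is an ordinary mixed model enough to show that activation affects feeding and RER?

**Accepted answer**

Most people compare one CNO dose with vehicle, and the weakness of that approach is that strong activation, often at around 1 mg/kg, can induce a torpor-like state. Intake and RER then fall as part of a general slowdown, accompanied by cooling and reduced expenditure. You used 0.03 mg/kg, and both temperature and hourly expenditure held steady. Your dose already does what is needed, so go ahead with the mixed model.

1. Use your planned post-injection window, with identical clock times for both sessions, because feeding and RER follow daily rhythms.
2. Check the records for spilled food and cage openings, applying the same exclusion rules to every session.
3. Total the intake and average the RER, calculated as VCO2/VO2, for each mouse and session. This avoids treating successive readings as independent animals.
4. Model each outcome with virus group, treatment, their interaction and session as fixed effects, plus a random intercept for mouse. Inspect the residuals.
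5. Report the interaction and its confidence interval. This is the key result, because it measures how much of the CNO response depends on the receptor.
6. Show the time courses, including temperature and expenditure, and give the dose and room temperature in the legend.

If the interactions support it, you can write that activation reduced food intake and RER without detectably altering expenditure or body temperature.

Keep the wording at that level. Smaller meals lower RER by themselves, so claiming an independent effect on fuel choice would take a comparison with food removed. Likewise, calling the response satiety would take a conditioned taste avoidance test. Neither is required for the question you asked, which your existing data can answer.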